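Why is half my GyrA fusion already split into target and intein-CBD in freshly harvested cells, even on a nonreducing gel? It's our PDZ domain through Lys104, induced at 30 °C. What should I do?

The intein is most likely cleaving inside the cells, where its thioester is exposed to water and thiols. Lysine at the junction cleaves readily, and 30 °C encourages it. Cool the culture before induction, then try 0.1 to 0.3 mM IPTG at 16 °C, sampling at 6 hours and overnight. Purify cold at pH 6.5 to 7, without thiols until you add MESNA.

First, run an unheated sample beside a boiled one, since heating can split the fusion even without reductant.

If cold expression gives too little intact fusion, change Lys104 to glycine, provided that end is flexible. Despite its reputation for poor thiolysis, glycine tends to survive expression and still release overnight in 200 mM MESNA, pH 7.4, at room temperature. This varies between proteins, so recheck cleavage in cells and on the beads. Otherwise, shift the junction a residue or two, avoiding aspartate and proline. If the lysine must stay, just double the culture and resin. Free PDZ washes through, and the intact half still gives good thioester.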